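A tube of filtered mavirus-like virophages belongs in the refrigerator. These small viruses, which multiply with a giant virus's help, reportedly lose infectivity when frozen as free particles, although the mechanism is unknown. Testing only thawed material could suggest that none had been produced.

Whenever a standard temperature treatment precedes a test, a negative may reflect what the material could endure.

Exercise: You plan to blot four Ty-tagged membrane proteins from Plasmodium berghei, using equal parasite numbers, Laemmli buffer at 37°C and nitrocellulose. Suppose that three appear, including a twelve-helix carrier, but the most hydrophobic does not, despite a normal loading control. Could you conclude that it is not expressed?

Solution: Only treated material would have been tested, and tolerance varies between proteins. The incubation stands where the freezer stood, and the missing band, like the missing infectivity, may understate what was originally present. Even 37°C can make a very hydrophobic protein undetectable while other multipass proteins blot normally. The probable cause is aggregation, and its frequency is unknown.

Expression would remain unconfirmed until you tried room temperature, which ideally belongs on the first blot. Start from a fresh pellet, since the loss may be irreversible. Digest with DNase I, add an equal volume of 2× Laemmli buffer, and keep separate aliquots at room temperature and 37°C for 45 minutes. Compare them with untagged controls on a long exposure before troubleshooting anything else.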